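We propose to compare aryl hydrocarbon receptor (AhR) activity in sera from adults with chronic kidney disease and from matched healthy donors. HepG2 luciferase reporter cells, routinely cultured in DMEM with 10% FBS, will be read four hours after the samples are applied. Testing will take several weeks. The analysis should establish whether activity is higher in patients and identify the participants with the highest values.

**Primary measurement.** Culture medium will be removed and replaced with each participant's undiluted serum. Adult human serum supports reporter induction with less background than DMEM containing FBS.

We will avoid diluting samples into DMEM. On its own, even after dark storage, it produces a signal roughly 200–300 times that of PBS in one or more HepG2 AhR lines, and 10% FBS curbs this to an inconsistent degree. Differences between diluted sera might therefore reflect differing suppression of the medium's signal.

**Normalisation.** Every plate will contain both groups, plus one healthy adult serum pool with vehicle or a known agonist, all in triplicate. Each participant's mean will be divided by the pool's vehicle mean. Log ratios will be compared between groups, accounting for matching and plate.

**Confirmation.** Because reporter order can reverse with the exposure fluid, we will also test serum extracts in calcium- and magnesium-free PBS, with extraction blanks, and measure CYP1A1 mRNA after serum exposure. Participants will be classed as having high activity when both checks support their primary result.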